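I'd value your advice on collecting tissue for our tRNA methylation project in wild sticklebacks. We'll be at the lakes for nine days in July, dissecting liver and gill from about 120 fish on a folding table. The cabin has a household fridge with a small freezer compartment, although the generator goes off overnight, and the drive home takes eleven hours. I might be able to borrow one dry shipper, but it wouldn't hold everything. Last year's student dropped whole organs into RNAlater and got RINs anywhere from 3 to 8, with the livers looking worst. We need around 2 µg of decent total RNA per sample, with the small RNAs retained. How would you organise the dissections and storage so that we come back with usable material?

I'd stay with RNAlater but cut the tissue small. Last year's livers probably degraded before it soaked in.

Keep fish alive until their turn and dissect one at a time, liver first, aiming for under three minutes. Avoid puncturing the gall bladder. Put 10 to 20 mg of liver, sliced no thicker than 2 to 3 mm, into 1 ml of cool RNAlater in a prelabelled screw-cap tube, and two or three separated gill arches into another. Both should comfortably yield 2 µg. Submerge everything and clean your tools between fish.

Keep the tubes in the fridge throughout, as RNAlater protects for about a month at 4 °C. Use the freezer compartment for ice packs, moving them into the fridge overnight and into a cool box for the drive. At home, remove the liquid and store at −80 °C.

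The dry shipper is optional. If you get it, use it for duplicate pieces from a subset, so that preservation method isn't confounded with lake.

Extract with TRIzol or a kit that retains small RNAs, such as miRNeasy, because standard RNeasy loses most tRNA. Before July, rehearse the full ten days with a few fish, checking tRNA on a urea gel as well as the RIN. If liver still falls below about 7, reserve the shipper for all the livers.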